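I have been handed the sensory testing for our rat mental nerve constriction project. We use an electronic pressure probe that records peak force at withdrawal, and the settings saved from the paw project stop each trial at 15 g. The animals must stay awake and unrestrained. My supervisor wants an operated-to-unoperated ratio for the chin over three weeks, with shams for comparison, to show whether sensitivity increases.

My first problem is access, because a rat will turn to inspect the probe. I need it busy, with its chin raised. I will spend about 12 days teaching each one to stand up and eat sweet biscuit steadily from my fingers. Snatching looks like withdrawal, so it will lose the rat its biscuit immediately. Timid animals can have a cagemate nearby.

That makes the saved cutoff a problem. Feeding rats can have filament thresholds averaging 16–32 g, and stopping at 15 g could flatten my data. I need a range reaching at least 40 g. Those figures come from one laboratory, and a rigid tip will not match filaments exactly, so I will check the range and the skin over three baseline sessions. I should allow for losing about one rat in twenty to food refusal or responses at minimal force.

Once overnight fasting is approved, I will test in the home cage each test morning and feed afterwards, leaving out the day after surgery. While the rat eats, I will press perpendicular to the skin, off the midline, increasing force steadily. A flinch or rapid retreat counts, leisurely turning and sniffing does not, and uncertain trials get repeated. The probe reads force directly, so I can average several valid readings per side without a staircase formula. Trials reaching the cutoff get that value and a flag.

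The requested ratio worries me most. The unoperated side's threshold can roughly double over three weeks, which would halve the ratio with no change on the injured side. Changing instruments does nothing to prevent that. I will calculate each side's change from its own baseline and compare it with shams before forming any ratio. Fasting and biscuits must stay constant, and I will note any appetite changes. Only a fall on the operated side will persuade me that it has become hypersensitive.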